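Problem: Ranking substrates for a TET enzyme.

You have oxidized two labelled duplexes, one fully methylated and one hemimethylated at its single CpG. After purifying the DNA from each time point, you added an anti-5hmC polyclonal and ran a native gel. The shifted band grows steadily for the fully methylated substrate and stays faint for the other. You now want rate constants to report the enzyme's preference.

Action: Calibrate each product before fitting rates. Oxidation of the hemimethylated substrate leaves hmC opposite plain C, whereas the other substrate yields hmC/mC and hmC/hmC. An antibody can bind the latter two well and barely bind hmC/C, so its preference could pass for the enzyme's.

1. Make hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C standards in your substrate sequence, annealing with excess unlabelled strand. Include single-stranded hmC DNA as a positive control.
2. Incubate 0.75 nM probe overnight at 4°C with a few micromolar competitor duplex and antibody at 1:100 and 1:200, then extend the titration.
3. Run a cold native gel and calculate shifted/(shifted + free).
4. Compare hmC/C with hmC/mC, which contain equal hmC. A blank mC/mC lane cannot replace this comparison.

If hmC/C barely shifts, these gels cannot rank the substrates, and extra antibody is unlikely to help. Remeasure the products fully denatured, for example by dot blot. Evidence for this bias is limited to one polyclonal on short probes, so let your own standards decide.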